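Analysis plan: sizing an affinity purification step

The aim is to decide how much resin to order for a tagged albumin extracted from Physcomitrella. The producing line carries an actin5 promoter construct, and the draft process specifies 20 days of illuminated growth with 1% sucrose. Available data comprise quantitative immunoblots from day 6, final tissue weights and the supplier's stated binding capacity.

Remove sucrose from the process and remeasure yield before ordering resin. Day 6 blots can look healthy even when sucrose leaves almost nothing to purify by day 20. Substituting glucose risks heavy losses too, with no growth benefit.

We will follow sugar-free triplicates, with and without 10 µM 1-naphthaleneacetic acid, through day 20. Caulonema will not guide selection, because both helpful auxin and harmful sugar induce it. Minimum resin volume equals the best total yield (product per gram × fresh weight) divided by binding capacity. Since support comes from a single line, parallel sucrose cultures will check our own.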